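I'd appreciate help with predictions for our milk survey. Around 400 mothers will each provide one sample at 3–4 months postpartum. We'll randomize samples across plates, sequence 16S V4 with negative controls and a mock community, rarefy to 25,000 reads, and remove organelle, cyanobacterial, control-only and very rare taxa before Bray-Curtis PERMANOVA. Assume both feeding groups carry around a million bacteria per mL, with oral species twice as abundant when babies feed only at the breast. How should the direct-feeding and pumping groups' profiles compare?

The groups should overlap broadly, with direct-feeding samples shifted towards oral taxa such as Streptococcus, Veillonella, Gemella and Rothia. Pumping samples should have correspondingly larger shares of skin and environmental organisms. With around 400 mothers, reasonably balanced groups and oral taxa making up an appreciable fraction, PERMANOVA will probably be significant, although with a small R² because mothers vary so much.

Reagent DNA could distort that picture if it rivalled the milk's own template, or differed between groups. However, extracting a millilitre at your assumed load supplies roughly a million cells, against a typical reagent background of perhaps tens to thousands of 16S copies. Even allowing for extraction losses, that is roughly a percent of reads or less. Equal loads mean that both groups receive a similar small contribution, plate randomization keeps batches from tracking feeding method, and your negative controls will reveal an unusually dirty batch.

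Reagent background is therefore too small to create or hide this difference, and you should expect a modest oral enrichment with direct feeding.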